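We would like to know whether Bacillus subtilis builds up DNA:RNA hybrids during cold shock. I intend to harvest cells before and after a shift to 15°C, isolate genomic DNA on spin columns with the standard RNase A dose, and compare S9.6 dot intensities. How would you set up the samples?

Treat them all with RNase III, or you may mistake RNA for hybrids. In E. coli prepared with reduced RNase A, leftover double-stranded RNA can give strong S9.6 spots. Don't assume Bacillus or a full dose escapes this.

One recommended protocol, never ranked against alternatives, uses paired 300 ng aliquots in RNase III buffer. Add 2 U of RNase III to each and 0.8 μg of RNase HI to one. Incubate for 3 hours at 37°C, phenol/chloroform-extract, ethanol-precipitate and load equally on one membrane. Assess cold shock using only the difference within each pair.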